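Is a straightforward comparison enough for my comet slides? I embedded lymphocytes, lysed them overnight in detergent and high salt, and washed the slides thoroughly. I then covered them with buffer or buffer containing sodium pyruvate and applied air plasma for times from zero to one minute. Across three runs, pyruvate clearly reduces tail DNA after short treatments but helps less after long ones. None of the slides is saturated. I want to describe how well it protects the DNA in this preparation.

A hasty write-up would call this protection of lymphocytes, or blame the weaker late effect on pyruvate harming them. Both would be wrong, because you lysed the cells before adding it. You treated nucleoids.

Scavenger toxicity matters when the compound is incubated with living cells. There, something that protects bare DNA can cause damage and so appear ineffective. Carboxy-PTIO can bring intact lymphocytes to around 60% comet damage regardless of plasma exposure. Experience in other cells and assays is mixed, so for any future live-cell work you should check a scavenger-only slide yourself.

Your preparation has no working metabolism or intact membranes to disturb, so go ahead with the comparison you planned. At each time, subtract each group's starting tail DNA from its treated value. Divide the pyruvate difference by the buffer difference and take the result away from one. Do this separately for each run, then give the mean and spread. Report it as protection of nucleoid DNA that declines with longer treatment, which is unsurprising for pyruvate.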